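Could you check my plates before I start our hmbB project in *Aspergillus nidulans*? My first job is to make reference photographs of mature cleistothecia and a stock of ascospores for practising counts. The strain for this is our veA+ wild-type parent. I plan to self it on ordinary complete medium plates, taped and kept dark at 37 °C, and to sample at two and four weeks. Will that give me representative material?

Yes, your plan will work. The plate setup becomes a problem when the strain being selfed lacks hmbB. Those deletion strains make only barren or small, spore-poor cleistothecia on taped or ordinary unsealed plates, and need deep, unsealed agar for a few to reach normal size. Your material will come from the wild-type parent, which makes normal cleistothecia with mature spores under tape.

Pour complete medium to your usual depth, inoculate a few replicate plates, and tape them as you normally would. Keep them in darkness at 37 °C. At each sampling date, photograph the cleistothecia with a calibrated scale and measure their diameters. For the stock, pick mature ones, roll them clean of adhering cells and conidia on agar, and crush them in a known volume of sterile water. Count the released ascospores in a haemocytometer.

Label the photographs and tubes with the strain, agar volume, closure, age and sampling position, so that later users know what they represent. Go ahead with the taped plates.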